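A step meant to protect a living sample can give it occasion to change. Cell biologists, for instance, stall ribosomes with drugs to preserve their contacts with other proteins. Long, strong treatment can instead lose a contact, probably because the cell responds by halting new translation. Brief, mild treatment preserves it. Extra precaution may simply allow more reaction.

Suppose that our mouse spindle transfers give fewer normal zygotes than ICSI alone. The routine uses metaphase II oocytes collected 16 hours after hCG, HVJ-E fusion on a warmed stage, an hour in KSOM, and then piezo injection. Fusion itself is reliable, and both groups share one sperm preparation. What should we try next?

Look at any supposedly protective interval after a disturbance, because cells keep responding throughout it. Here the disturbance is aspiration and fusion, and the recovery hour resembles the prolonged drug treatment, although the mechanisms differ. Fertilization would fall, tempting us to blame damage and lengthen the rest.

Even HVJ-E transfer can activate oocytes, probably through calcium entry, so meiosis may resume before injection. A stalling drug can be dropped, but transfer cannot, so get the sperm in beforehand. This can bring fertilization close to ICSI-only levels, although experience elsewhere is mixed.

1. Inject a small group of intact recipients, avoiding their spindles.
2. Place them immediately in 2.5 µM cytochalasin B for 5–10 minutes, then remove their spindles.
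3. Expose half of each donor karyoplast to HVJ-E for 40–60 seconds, insert it under the zona, and maintain contact for 3–5 minutes.
4. Wash thoroughly after fusion.
5. Compare with age-matched transfer-first and ICSI-only groups, about 80 oocytes each, scoring two pronuclei plus a second polar body.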